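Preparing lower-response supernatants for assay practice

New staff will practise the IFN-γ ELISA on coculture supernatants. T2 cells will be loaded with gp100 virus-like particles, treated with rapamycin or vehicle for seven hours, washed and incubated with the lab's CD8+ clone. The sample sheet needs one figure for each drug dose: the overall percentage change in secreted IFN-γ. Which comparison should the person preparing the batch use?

Use a plain comparison of rapamycin with vehicle. Treated T2 cells elicit less IFN-γ even with peptide that needs no processing, which makes a matched peptide arm necessary when the response is meant to measure processing. The sample sheet asks only for the net change, and that figure is valid however the drug produces it.

1. Divide one T2 suspension among the conditions, so that the starting cells are alike.
2. Keep the particle dose and final solvent concentration constant, so that rapamycin is the only variable.
3. Wash all groups identically and plate equal cell numbers, because uneven handling adds variation.
4. Include replicate cultures and antigen-free wells to show scatter and background secretion.
5. Collect all supernatants together, since cytokine accumulates with time, and dilute them into the range of the standard curve.
6. Calculate 100 × (drug − vehicle) / vehicle from the IFN-γ concentrations, which gives the figure the trainees should recover.

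Enter that value as the net change in IFN-γ, then aliquot and freeze the batch.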